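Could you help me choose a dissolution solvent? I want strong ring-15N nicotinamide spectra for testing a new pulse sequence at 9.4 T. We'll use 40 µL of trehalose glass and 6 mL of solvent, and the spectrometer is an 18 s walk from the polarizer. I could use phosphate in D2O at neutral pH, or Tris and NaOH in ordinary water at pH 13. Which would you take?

Think first about the walk, when a solvent-accessible ring nitrogen is away from any strong field. Polarization at that kind of site can drain in seconds, probably through proton exchange, although the mechanism is unsettled. Deuteration helps many nuclei, but you can't assume that it will stop this loss.

In your neutral option, the low-field lifetime may be only two or three seconds. After 18 s you could have well under 1% left, and spend days debugging a pulse sequence that had nothing to work on.

Take the second solvent. Ring-15N nicotinamide survives transfer in ordinary water at pH 12–13, and needs neither a protective additive nor a transport magnet. Don't compromise on mild base because the pKa is 3.35, since the lifetime at pH 13 is over half as long again as at pH 8–9. Don't combine the options either. Besides failing at neutral pH, D2O can give shorter T1 and less polarization in base.

Make up 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjust to pH 13, and leave the stock free of base. Not every lab gets the same outcome, so try one dissolution first. Check that it emerges at pH 12–13, acquire without neutralizing, and look near 300 ppm for a peak with a T1 around 28 s.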